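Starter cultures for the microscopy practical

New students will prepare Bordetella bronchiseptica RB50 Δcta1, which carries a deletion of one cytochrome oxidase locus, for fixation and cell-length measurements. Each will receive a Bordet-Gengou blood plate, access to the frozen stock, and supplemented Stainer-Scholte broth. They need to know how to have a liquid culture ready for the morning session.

Picking from blood agar into broth is customary, but it can fail for cells whose sole oxidase is Cta1, which need Stainer-Scholte agar in between.

1. Confirm the genotype on the vial. Δcta1 lacks that one locus and keeps the other oxidases, so it starts normally.
2. Streak the blood plate and incubate at 37°C for about 48 hours to obtain isolated colonies.
3. The afternoon before class, transfer a colony directly into broth and shake at 37°C. A second plate would gain nothing, so omit it.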